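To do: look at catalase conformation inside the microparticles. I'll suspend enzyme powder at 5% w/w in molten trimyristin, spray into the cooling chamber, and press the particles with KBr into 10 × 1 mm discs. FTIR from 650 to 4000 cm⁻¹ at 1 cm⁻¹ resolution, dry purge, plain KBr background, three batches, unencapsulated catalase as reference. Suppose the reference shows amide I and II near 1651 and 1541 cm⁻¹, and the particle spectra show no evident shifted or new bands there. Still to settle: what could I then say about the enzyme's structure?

Let's follow a catalase molecule through. It starts in a dry powder grain, sits in fat somewhat above 56 °C, cools rapidly, and is then ground and pressed in salt. With little water to give it mobility, it may well survive the melt. Pressing could perturb it, but the reference gets pressed too, so that is a modest concern. Both are measured dry, however, and damage that emerges on rehydration will go unseen.

Now let's ask whether we can see our molecule at all. It reaches the beam with nineteen times its mass of trimyristin. A typical 1 to 2 mg of particles puts only 50 to 100 micrograms of enzyme powder in the disc. Its broad amide bands may be detectable, but they will be small features beside an intense ester carbonyl near 1735 cm⁻¹, on a baseline shaped by lipid absorption and scattering. Water held by the KBr also absorbs near 1640 cm⁻¹, right under amide I. The purge removes vapour, but the plain KBr background corrects neither the lipid nor differences in disc moisture.

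How big is the change we are seeking? If a tenth of the backbone became aggregated sheet, we would get a shoulder near 1625 cm⁻¹ amounting to roughly a tenth of an already weak band, with little movement of its maximum. Those background errors could easily be as large. Fine spectral resolution does not help, and subunit separation or haem loss might barely alter the amides anyway.

So we could say only that no change was detected, which does not establish that the conformation is preserved. We should subtract enzyme-free sprayed particles and compare 5% physical mixtures made with native and deliberately denatured catalase. If those are distinguishable and our particles match the native mixture, we can claim broadly retained dry-state secondary structure. Otherwise we need higher loading, or circular dichroism, Soret absorbance and activity on gently released enzyme, with a matched recovery control.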